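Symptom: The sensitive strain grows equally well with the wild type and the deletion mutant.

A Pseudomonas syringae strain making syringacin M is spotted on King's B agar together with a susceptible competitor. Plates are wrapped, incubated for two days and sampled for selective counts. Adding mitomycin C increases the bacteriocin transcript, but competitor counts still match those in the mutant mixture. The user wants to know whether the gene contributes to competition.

Likely cause: The telling detail is that these cultures stayed moist throughout. Syringacin M has no known dedicated lysis gene, so even strongly induced cells probably retain it. Switching to UV is unlikely to help. Drying an established mixture liberates the protein despite barely raising expression, and suppression develops as the survivors multiply.

Remedy:

1. Wash overnight cultures and set each to OD600 0.01. Combine the competitor 1:1 with the wild type and, separately, with the mutant.
2. Lay 6 mm filter paper discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂, which improves activity. Apply 5 µL per disc.
3. Grow for 16 hours at 28°C.
4. Put the discs in an empty, uncovered dish, and seal it in a container with saturated MgCl₂ (about 33% relative humidity) for four hours at room temperature. This is the decisive step. Leave some discs of each mixture undried.
5. Move the discs to fresh calcium overlay plates without rinsing, which could remove the freed protein. Incubate at 28°C until 48 hours after spotting.
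6. Count both strains selectively, including spare discs harvested immediately before and after drying.
7. Calculate log10(competitor CFU with mutant / competitor CFU with wild type).

Interpretation: Expect a value near zero for undried discs and a positive one after drying and regrowth. Water loss kills bacteria by itself, so a simple comparison of dried and undried discs cannot implicate the bacteriocin.

If the problem persists: Confirm that drying lowers producer counts roughly 100-fold, and adjust its duration if killing is very different. Wild type and mutant should recover equally. Test release by immunoblotting cell-free washes from dried and undried discs carrying a tagged producer.

Limits: Support comes from one strain pair, with release demonstrated for plasmid-expressed protein. Drying might also concentrate the protein or aid uptake, and other induction regimens could still work.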